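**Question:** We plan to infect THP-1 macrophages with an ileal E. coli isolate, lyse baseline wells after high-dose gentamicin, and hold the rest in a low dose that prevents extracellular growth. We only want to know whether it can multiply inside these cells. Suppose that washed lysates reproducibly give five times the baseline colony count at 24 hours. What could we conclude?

**Best answer:** You are inferring production from what remains in one compartment. That can mislead, because anything that departs is subtracted from the evidence. In this assay, bacteria that leave macrophages alive meet the antibiotic and vanish from the count, so an isolate that exits often can appear to have been cleared.

Consider the direction of that error, though. Departure can only lower your 24-hour count, and you are supposing a fivefold rise in spite of it. If some bacteria did leave, there was even more multiplication than you saw. Since you aren't estimating a rate or ranking isolates, your answer stays the same. Run the ordinary assay, and take such a rise as evidence of intracellular multiplication.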